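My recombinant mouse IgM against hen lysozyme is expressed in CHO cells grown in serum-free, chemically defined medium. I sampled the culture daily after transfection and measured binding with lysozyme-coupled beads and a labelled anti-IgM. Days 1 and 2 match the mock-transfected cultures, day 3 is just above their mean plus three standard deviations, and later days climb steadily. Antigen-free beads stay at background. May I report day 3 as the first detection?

Yes, you may. Early IgM can be masked when a sample contains unheated serum, because active complement interferes with detection on the beads. That calls for 30 minutes at 56°C and negatives treated alike, although results differ across labs and you should check it on split samples for any serum work. Your defined medium supplies no complement, so no heating is needed. Keep your cutoff from the mock cultures, repeat the borderline sample, and report day 3 if it holds. Describe days 1 and 2 as not detected under these conditions.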